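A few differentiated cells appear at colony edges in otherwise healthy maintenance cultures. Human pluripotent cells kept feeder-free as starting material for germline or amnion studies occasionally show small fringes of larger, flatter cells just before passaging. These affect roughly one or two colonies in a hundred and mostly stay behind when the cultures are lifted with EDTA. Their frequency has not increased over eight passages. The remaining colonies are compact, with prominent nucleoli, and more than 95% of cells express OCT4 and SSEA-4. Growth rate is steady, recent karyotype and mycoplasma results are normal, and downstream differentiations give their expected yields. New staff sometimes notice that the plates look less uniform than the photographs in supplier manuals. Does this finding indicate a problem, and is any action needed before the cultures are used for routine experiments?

This is normal, and the cultures can be used for routine experiments without any extra action. A little spontaneous differentiation is expected in feeder-free culture, particularly at colony edges just before passaging, because cells there have fewer neighbours and experience different signals from those in the centre. One or two affected colonies in a hundred is well below the roughly 10% commonly accepted in routine maintenance.

The strongest reassurance is that the frequency has stayed flat for eight passages and differentiations give their expected yields. The marker, karyotype and mycoplasma results agree, so there is no reason to scrape colonies, repeat tests or thaw a new vial.

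The existing routine can simply continue:

- Passage at about 70 to 80% confluence, before colonies merge extensively, and start experiments from a consistent stage.
- Keep using EDTA with gentle rinsing. It preferentially releases undifferentiated cells, so anything that remains firmly attached is best left behind.
- Maintain the usual feeding and quality control schedule.

The finding would only need another look if the differentiated fraction rose over successive passages, colonies lost their compact centres or yields fell.

For new staff, it helps to explain that supplier manuals show selected fields. A few photographs of the lab's own healthy cultures, including a typical fringe on the day of passaging, make a more realistic reference to keep beside the microscope.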